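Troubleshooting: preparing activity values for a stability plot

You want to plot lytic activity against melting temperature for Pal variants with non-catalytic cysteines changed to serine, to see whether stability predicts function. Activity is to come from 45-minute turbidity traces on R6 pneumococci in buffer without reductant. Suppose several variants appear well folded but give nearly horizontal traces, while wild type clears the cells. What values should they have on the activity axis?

Do not enter zeros. Under these conditions the traces end too soon, because such Pal mutants cause little lysis for an hour or more before turbidity drops rapidly. At least one kills about as well as wild type by three hours. Zeros would make your plot claim a loss of function that the data cannot support.

Repeat the assay for three hours, with every enzyme at 5 μg/ml in phosphate buffer at pH 6.8 and 37°C. Record enzyme-free cells throughout and correct for their decay. Compare the result with the raw curves, since correction can distort final values.

Fit each completed curve to a Boltzmann sigmoid:

y = bottom + (top − bottom) / (1 + exp((t − t50)/s))

Here t50 is the midpoint time and s sets the width of the drop. The maximal rate is (top − bottom)/(4s), and the tangent at the midpoint gives a lag of t50 − 2s.

Final turbidity alone would hide the delay. Mark any variant that stays flat with its time and dose, and make two plots against melting temperature, one for lag and one for maximal rate.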